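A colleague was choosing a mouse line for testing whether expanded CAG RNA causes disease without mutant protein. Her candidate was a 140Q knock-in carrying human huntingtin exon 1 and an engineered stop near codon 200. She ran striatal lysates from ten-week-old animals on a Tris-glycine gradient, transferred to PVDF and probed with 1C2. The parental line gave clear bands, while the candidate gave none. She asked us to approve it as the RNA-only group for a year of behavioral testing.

Blank lanes can arise while exon 1-sized protein is still present: 1C2 can overlook it at native expression, and PVDF can lose it. Parental bands do not exclude either failure.

Approval should await a repeat on nitrocellulose with mEM48, which reveals soluble and aggregated forms. Include wild type and an exon 1 transgenic control of similar repeat length. Even this longer allele may yield a band around 50 kDa on Tris-glycine, or around 100 kDa on Tris-acetate. A mutant-specific band would disqualify the line. Other laboratories report mixed results, so she should run her original conditions alongside.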